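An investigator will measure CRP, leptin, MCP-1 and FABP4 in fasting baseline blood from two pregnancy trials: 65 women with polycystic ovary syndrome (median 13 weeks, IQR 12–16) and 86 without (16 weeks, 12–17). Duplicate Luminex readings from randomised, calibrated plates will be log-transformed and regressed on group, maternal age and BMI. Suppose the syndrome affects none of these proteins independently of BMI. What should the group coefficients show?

Consider what these proteins experience before they reach your plate. In the circulation, they reflect a pregnancy about three weeks further along, at the median, in the women without the syndrome. Fat and placenta are gradually releasing more leptin, so omitting gestational age could nudge its coefficient negative for the syndrome group. However, the sampling windows overlap heavily, and I'd roughly estimate a shift of several percent. With a residual log standard deviation around 0.5, your 95% interval would span roughly 17% either way. The other three proteins should also change little over that gap compared with their variation between women.

After the draw, the proteins wait in a tube, are spun, frozen and thawed, all under their own trial's protocol, which plate randomisation cannot undo. CRP, leptin and FABP4 tolerate ordinary handling well. MCP-1 is more sensitive to serum versus plasma and to long waits among blood cells, but bias would require a systematic difference between the trials, and nothing you describe indicates one.

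You should expect all four group coefficients to be near zero, meaning geometric mean ratios near one, with confidence intervals usually covering those values. Adding gestational week is an easy sensitivity check and is unlikely to change that reading.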